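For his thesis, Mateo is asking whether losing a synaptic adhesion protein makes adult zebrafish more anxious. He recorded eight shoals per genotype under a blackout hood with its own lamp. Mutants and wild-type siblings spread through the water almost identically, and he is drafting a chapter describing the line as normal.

**1. What could he have missed?**

The hood offers shelter, which may abolish even severe bottom-dwelling. Other mutants gather at the surface only when enclosed, so neither setting suffices.

**2. Don't his normal controls validate the hood?**

No. Wild types may behave identically with or without it.

**3. What comes next?**

He should film fresh shoals both hooded and uncovered mid-room, matching tank, water depth and brightness. He should score all three depth thirds per shoal and compare the mutant-minus-wild-type difference between settings. How commonly masking occurs is unknown, so each line needs this check.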